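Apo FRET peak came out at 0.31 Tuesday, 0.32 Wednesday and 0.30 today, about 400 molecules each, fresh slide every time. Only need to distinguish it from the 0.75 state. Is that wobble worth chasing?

No, that is good reproducibility. A spread of 0.01 either side of 0.31 is normal for fresh slides on different days, and it is tiny beside the 0.44 separation from your 0.75 state.

Keep the same correction factors and selection criteria, and classify molecules with a threshold near 0.53 or a two-Gaussian fit. Report the apo peak as 0.31 ± 0.01 (mean and SD of three days), and carry on with the experiment.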